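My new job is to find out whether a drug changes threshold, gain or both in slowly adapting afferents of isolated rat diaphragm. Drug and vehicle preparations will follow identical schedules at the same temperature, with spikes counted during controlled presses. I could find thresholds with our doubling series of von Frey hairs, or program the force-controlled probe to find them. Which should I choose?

Rundown is the obvious worry in isolated muscle, but the time-matched vehicle group accounts for it.

What bothers me is that one outcome would move in jumps while the other moves almost smoothly. A quantity recorded in jumps can drift a long way before its reading changes. With doubling hairs, an afferent could go from 9 to 15 mN and score 16 both times. Its spike count might fall as a result, and I'd wrongly blame gain alone. This probably happens in skin recordings, and in diaphragm I can only suspect it.

Still, fewer spikes with the same median hair wouldn't entitle me to call threshold unaffected. I'll use the probe, ramping continuously under feedback and recording force at the first spike. I'll pilot 0 to 100 mN over 10 seconds, adjust for muscle, and then hold rate and tip constant. In a subset I'll use the hairs too, keeping the values separate. If they conceal a shift, the ramp should reveal it in those same afferents.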